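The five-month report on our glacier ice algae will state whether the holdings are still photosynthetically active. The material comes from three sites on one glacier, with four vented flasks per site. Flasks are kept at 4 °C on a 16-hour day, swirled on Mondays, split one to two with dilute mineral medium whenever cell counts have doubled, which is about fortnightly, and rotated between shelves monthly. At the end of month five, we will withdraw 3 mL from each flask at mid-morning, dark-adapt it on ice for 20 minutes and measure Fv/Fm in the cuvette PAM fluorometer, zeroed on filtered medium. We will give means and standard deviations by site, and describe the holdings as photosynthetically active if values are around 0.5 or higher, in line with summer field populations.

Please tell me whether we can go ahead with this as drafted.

The fluorescence measurement itself looks adequate. Twenty minutes of darkness on ice may leave some quenching unrelaxed, but that would lower Fv/Fm and make a pass conservative. Filtered medium corrects for dissolved background fluorescence, a fixed sampling time limits daily variation, and shelf rotation evens out the lighting. Cells that keep doubling in mineral medium are also very likely to be photosynthesising, so I expect the flasks to pass.

What the draft does not establish is that those cells are still glacier ice algae. Field material usually carries snow algae, other small green algae and sometimes cyanobacteria, while the ice algae themselves tend to be difficult to keep growing in liquid culture. Fortnightly splitting for five months amounts to about ten halvings, so anything that survived without dividing would now be diluted roughly a thousandfold. An initially rare green alga suited to the medium could have taken over while the counts doubled on schedule.

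A cuvette reading pools the chlorophyll fluorescence of everything present, and healthy green algae would readily give 0.5 or more. Agreement with summer field values would therefore say nothing about identity, and neither would agreement between sites, since all twelve flasks face the same selection. I cannot say that replacement has happened, and it is much less likely if the routine counts already distinguish ice algae by morphology, but the draft does not say that they do.

The measurement can go ahead with one addition. Examine each 3 mL sample under the microscope after reading it, and record the approximate share of algal biovolume made up of intact Ancylonema-type cells or filaments, going by shape and chloroplasts because their dark pigment can fade in culture. Describe the holdings as photosynthetically active glacier ice algae only where those cells dominate, and report any other passing flasks as active mixed cultures of glacier origin.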